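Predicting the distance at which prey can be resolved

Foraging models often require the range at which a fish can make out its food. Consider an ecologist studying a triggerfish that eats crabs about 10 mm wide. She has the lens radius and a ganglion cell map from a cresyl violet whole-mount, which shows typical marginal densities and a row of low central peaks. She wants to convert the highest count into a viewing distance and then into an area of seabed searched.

The calculation must begin at the slide. Low, disconnected peaks are a suspected artefact, because thick vitreous can adhere most firmly over the central meridian and leave a streak poorly stained. The margins meanwhile look normal. Search area scales roughly with peak density, so a twofold or threefold undercount shrinks it by the same factor.

Inspect the tissue between the peaks. Sparse cells that stain as strongly as marginal ones can be trusted. Pale tissue calls for a new retina, carefully freed of vitreous and checked for uniform colour before counting. A peak from the pale mount cannot even set a maximum range. The likely error is known only roughly, and multiple peaks are credible if clean, evenly stained preparations repeat them.

With a verified peak D in cells/mm² and lens radius r in millimetres, calculate a = arctan(1/(2.55r)) in degrees and acuity A = √D/(2a). Treating prey width w as one cycle gives a distance of about 57.3wA, in the units of w. Use this as an optimistic search radius, since behavioural acuity is usually lower.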